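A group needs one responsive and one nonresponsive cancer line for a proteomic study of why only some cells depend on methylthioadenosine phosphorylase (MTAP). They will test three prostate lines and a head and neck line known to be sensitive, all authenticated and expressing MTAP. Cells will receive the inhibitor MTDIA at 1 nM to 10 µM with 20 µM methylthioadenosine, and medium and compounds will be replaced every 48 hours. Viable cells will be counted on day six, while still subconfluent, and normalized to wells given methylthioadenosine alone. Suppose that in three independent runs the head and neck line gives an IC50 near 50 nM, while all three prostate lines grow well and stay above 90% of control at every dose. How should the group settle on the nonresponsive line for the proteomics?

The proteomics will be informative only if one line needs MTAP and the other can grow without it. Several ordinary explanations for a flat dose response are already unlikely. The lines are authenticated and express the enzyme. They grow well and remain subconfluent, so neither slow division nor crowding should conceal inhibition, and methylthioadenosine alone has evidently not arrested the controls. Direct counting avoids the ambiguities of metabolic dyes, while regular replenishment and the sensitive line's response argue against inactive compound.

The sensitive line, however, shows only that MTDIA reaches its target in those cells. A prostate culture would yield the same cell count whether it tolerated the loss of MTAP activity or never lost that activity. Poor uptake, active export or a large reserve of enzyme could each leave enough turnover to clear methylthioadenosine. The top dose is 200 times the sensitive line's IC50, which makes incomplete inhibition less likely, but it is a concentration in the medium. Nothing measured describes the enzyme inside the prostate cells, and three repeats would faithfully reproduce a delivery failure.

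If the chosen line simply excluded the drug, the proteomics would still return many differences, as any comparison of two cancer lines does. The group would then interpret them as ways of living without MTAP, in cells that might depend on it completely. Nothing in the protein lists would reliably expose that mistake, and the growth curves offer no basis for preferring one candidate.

Those curves also describe a single day, and a line that needed MTAP but took longer to suffer would be mislabelled just as badly. Nothing given reveals how long that could take. It has been found experimentally with MTDIA, though the data are still sparse, that prostate cells can show no response for about a week, then prove sensitive at nanomolar doses by roughly day twelve. They may compensate at first by making more enzyme, although that explanation is unproven. Neither a fast positive control nor further six-day repeats would expose such a lag.

The group should therefore leave all three lines unclassified and extend treatment to at least twelve days. They should keep the dose range, the 20 µM methylthioadenosine and the 48-hour changes, and count and replate every four days so that the wells given methylthioadenosine alone keep dividing. An IC50 that is still falling at the end calls for a longer run. The nonresponsive line should be one that remains flat for the whole course, with a labelled-substrate assay in intact cells to exclude simple delivery failure. Until one passes, the proteomics should wait.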